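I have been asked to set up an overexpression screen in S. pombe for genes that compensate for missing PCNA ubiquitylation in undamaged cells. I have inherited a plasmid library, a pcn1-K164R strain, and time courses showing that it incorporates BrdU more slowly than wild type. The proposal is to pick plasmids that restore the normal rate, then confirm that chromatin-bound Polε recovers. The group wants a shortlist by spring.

What would those plasmids actually rescue? Cells without the ubiquitin ligase Rad18 replicate at nearly normal bulk speed. Bound Polε does not detectably fall without Rad18 or without the SUMO ligase Pli1. Both proposed readouts therefore probably report a clamp weakened by the substitution, and I could spend months collecting genes that prop it up.

I need a different host and readout. First I will compare wild type, rad18Δ, K164R, the rad18Δ K164R double and pli1Δ. I will accept a phenotype as ubiquitylation-dependent only if rad18Δ and K164R share it and the double is no worse. Reports from other groups are mixed, so this also checks the premise in our background.

Increased temperature sensitivity of a Polδ mutant should qualify, and it gives me a selection. If it passes, I will screen in rad18Δ carrying that mutation, setting aside plasmids that help the rad18+ Polδ mutant equally. Then I will ask whether hits correct the subtler rad18Δ defects: delayed late regions, reduced loaded PCNA and excess single-stranded gaps.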